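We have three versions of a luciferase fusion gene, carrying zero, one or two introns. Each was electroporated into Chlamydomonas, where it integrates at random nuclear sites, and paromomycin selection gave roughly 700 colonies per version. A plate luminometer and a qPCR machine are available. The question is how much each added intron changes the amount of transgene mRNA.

Most people would scrape each version's colonies together and extract RNA, hoping to average out insertion sites. Consider what that flask contains, however. Resistance does not guarantee reporter expression, and the expressing fraction, f, can lie anywhere from below 5% to around 80%.

If expressers average a level m and the assay has background b, a pool gives f × m + b. Two versions therefore give the ratio (f₂ × m₂ + b)/(f₁ × m₁ + b). When b dominates, this approaches one. Colony number appears nowhere, so larger pools cannot help. Luciferase, with its low background, can still separate the versions. To separate them by RNA, raise f by choosing what enters the flask.

1. Pick 160 random colonies per version into 200 µL TAP in 96-well plates and grow them for three days.
2. Read luminescence, subtract the parent's signal, and divide by chlorophyll fluorescence (440 nm excitation, 680 nm emission). The share above background estimates f.
3. If positives are scarce, keep each version's top five. Finding five takes about 5/f colonies, so extend all screens equally if one falls short. If most clones of every version express, ordinary pools may suffice.
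4. Expand the clones individually and retest them, since expression can fade.
5. Mix equal cell numbers and prepare DNase-treated RNA. Repeat with independent transformations for replication.
6. Compute ΔCq = transgene Cq − reference Cq, subtract the intronless ΔCq to obtain ΔΔCq, and take 2^(−ΔΔCq).
7. Pool each version's leftover colonies, grow them overnight, and assay luciferase.

The ratio describes top expressers and omits clones making RNA without active protein, so present f and unselected activity beside it. Dilution is a working model with slender evidence, and labs' results are mixed. Treat 160 and five as starting points, and verify that your RNA signal clears parental and no-reverse-transcriptase controls and follows activity.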